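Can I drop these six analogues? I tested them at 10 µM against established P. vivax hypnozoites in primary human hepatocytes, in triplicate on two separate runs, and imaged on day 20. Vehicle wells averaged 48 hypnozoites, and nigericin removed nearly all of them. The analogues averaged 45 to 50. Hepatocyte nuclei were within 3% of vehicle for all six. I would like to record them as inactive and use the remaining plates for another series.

A hasty diagnosis of hidden activity would cost you plates on dilutions that these data give you no reason to run. You can record all six as inactive at 10 µM.

Unchanged counts are misleading when a dose harms the hepatocytes. Damaged hypnozoites remain countable until cleared, and clearance appears to depend on healthy host cells, so a compound can work at a low dose yet look inert at a toxic one. That is why wells losing roughly 20% or more of their nuclei deserve a lower-dose retest, whatever their parasite counts.

Your nuclei match vehicle across replicates and runs, so there is no sign of the host damage that this requires. Reading on day 20 also allows time for slowly cleared compounds to show an effect.

Calculate inhibition in the ordinary way, as 100 × (vehicle − test)/(vehicle − positive control). Your values will sit near zero, far below the usual threshold of about 75%. Report them with the dose, readout day and nuclei counts, and move on to the next series.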